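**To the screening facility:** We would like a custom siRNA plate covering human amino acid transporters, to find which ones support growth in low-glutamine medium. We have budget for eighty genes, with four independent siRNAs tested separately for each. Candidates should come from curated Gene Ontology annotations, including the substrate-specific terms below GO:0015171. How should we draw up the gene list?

**Reply:** Off-target knockdown is the customary concern, and your four separate siRNAs give you a way to recognise it.

We would spend more time on the fact that your shopping list comes from nested categories. Ordering everything under a heading also buys whatever has been wrongly shelved there, and each of those items may have a perfectly accurate description.

On your plate, ion channels could take places meant for carriers. With a cap of eighty genes you might lose real candidates, and a channel that affected growth could be misreported as a nutrient supply route.

Gene Ontology is_a links are fallible even when the annotations are right. As of the 2025-03-16 release, one leads from glutamate-gated ion channels (GO:0004970) up to amino acid transporters, although these proteins use glutamate as a signal to admit inorganic ions.

Please export the descendant terms from your release with their definitions and genes. Approve those that entail moving an amino acid across a membrane, and strike out the GO:0004970 branch and any similar mismatch. Take genes directly annotated to an approved term, and send them grouped by family so we can confirm that no glutamate receptors remain before ordering.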